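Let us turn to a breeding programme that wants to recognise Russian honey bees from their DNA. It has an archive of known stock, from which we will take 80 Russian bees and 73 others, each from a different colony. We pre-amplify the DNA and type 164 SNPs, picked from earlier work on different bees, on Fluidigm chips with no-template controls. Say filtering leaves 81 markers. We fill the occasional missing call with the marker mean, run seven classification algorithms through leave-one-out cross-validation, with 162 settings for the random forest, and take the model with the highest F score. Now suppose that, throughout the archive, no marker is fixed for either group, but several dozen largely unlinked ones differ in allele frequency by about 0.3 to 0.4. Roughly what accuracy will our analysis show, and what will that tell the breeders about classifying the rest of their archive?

We should see accuracy close to 100%, with perhaps a bee or two misassigned, and the breeders can expect much the same for the rest of their archive.

The reason is that modest differences add up. A frequency difference of 0.35 separates the group means by 0.7 allele copies, roughly one within-group standard deviation. Across independent markers, separation grows with the square root of their number, so three dozen put the groups about six standard deviations apart. That leaves well under 1% of bees on the wrong side of an ideal boundary, and a few mean-filled calls barely narrow the gap.

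Might we flatter ourselves by choosing the best of so many models on the same 153 bees? That would matter if the signal were weak and the winner owed its score to luck. Here most sensible models will already be near the ceiling, so choosing among them gains us only about a bee or two. Because the same frequency differences hold throughout the archive, we can classify its remaining colonies with confidence.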